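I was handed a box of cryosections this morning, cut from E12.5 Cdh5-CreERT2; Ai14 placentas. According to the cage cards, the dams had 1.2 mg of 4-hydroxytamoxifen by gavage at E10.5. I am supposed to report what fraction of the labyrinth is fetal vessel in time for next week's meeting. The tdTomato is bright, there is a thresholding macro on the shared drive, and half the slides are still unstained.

Thresholding red would overestimate the vessels. Besides fetal endothelium and about 70% of hematopoietic progenitors, this pulse should label sinusoidal trophoblast giant cells and syncytiotrophoblast I, so maternal spaces will have red rims too. Syncytiotrophoblast II should stay dark.

I need confocal images with both MCT1 for layer I and MCT4 for layer II, because MCT4 alone would persuade me that trophoblast is spared. The pattern is thinly documented, so I want to see it myself. Then I'll outline vessels by Endomucin on adjacent sections and divide their area by labyrinth area.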